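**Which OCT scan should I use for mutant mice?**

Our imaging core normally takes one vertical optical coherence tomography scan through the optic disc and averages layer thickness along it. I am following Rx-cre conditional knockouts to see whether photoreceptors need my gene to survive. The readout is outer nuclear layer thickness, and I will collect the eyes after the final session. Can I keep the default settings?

**Best answer**

Add a horizontal scan through the disc, noting which eye you image. Rx-cre can leave patches of undeleted cells outside nasal retina, and your vertical scan would average them in, understating any thinning. Compare nasal thickness with controls at the same distance from the disc, keeping temporal measurements apart. The nasal bias isn't established across colonies, so check it beforehand by staining oriented wholemounts for your protein, and aim wherever deletion is complete. Afterward, if adult photoreceptors normally express the protein, stain nasotemporal sections for it. Positive survivors simply escaped Cre.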